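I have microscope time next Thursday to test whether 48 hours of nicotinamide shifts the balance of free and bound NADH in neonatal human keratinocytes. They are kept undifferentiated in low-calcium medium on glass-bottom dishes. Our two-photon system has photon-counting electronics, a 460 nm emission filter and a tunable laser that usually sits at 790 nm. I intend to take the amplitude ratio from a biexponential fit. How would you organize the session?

Retune to 720–750 nm before collecting your comparison. Keratin accounts for roughly a fifth of the protein in these cells, shines through your filter and cannot be reliably masked away from mitochondria. Because it decays in about 1.5 ns, a convincing fit can report it as bound NADH. At 790 nm you are already where its contribution grows rapidly.

Spend the morning recording an excitation series between 725 and 810 nm. Include solutions of NADH, keratin and both together, then your keratinocytes and some fibroblasts. A drift toward 1.5 ns that the fibroblasts lack points to keratin. Settle on a single wavelength before the drift begins.

In the afternoon, image nicotinamide and vehicle dishes there. Fit with the instrument response included, and plot per-cell distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). Label the amplitude ratio as apparent.

Save lysates for a keratin immunoblot, since a change in abundance could imitate a metabolic response. If possible, follow up with keratin 14 and non-targeting siRNAs. A shorter τm after knockdown flags remaining interference but gives no correction factor.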